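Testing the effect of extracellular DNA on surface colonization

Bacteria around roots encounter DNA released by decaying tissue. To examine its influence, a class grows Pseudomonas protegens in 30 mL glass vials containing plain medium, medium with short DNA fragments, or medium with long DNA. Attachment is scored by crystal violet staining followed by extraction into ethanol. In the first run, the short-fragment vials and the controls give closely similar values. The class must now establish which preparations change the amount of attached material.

The comparison requires measuring the dye that ethanol leaves behind. A treatment that changes a biofilm's density or composition can also change the share of stain it releases, so precise and similar readings may come from unequal amounts of bound dye. The essential precaution is to extract the same vials again with acetic acid.

1. Include uninoculated vials, with and without each DNA preparation, as blanks.
2. Rinse three times with water, stain for two minutes in 0.05% crystal violet, and rinse three more times.
3. Shake gently for one hour with 5 mL of ethanol, making sure it reaches the whole ring. Read at 570 nm.
4. Drain and retain the vials. Record any remaining color against a white background.
5. Add 5 mL of 10% (v/v) acetic acid to every vial, including controls and those that seem unstained. Elute for one hour and read at 570 nm against acetic acid.
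6. If color survives, repeat the acid step for all groups until readings approach the blank.
7. Prepare standards in each solvent, since the solvent affects absorbance. For each fraction, calculate dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.
8. Sum the masses for each vial, and divide the ethanol mass by this total to estimate recovery. Report group comparisons for the separate fractions and the totals.

Ethanol alone suffices when recovery is nearly complete or equal among groups, and the acid fraction may well confirm the original interpretation. Staining should be called unchanged only when the confidence interval for the difference in totals excludes effects large enough to matter.

The evidence for unequal retention is limited, so recovery should be checked in each system. A longer ethanol soak or acid alone should not be assumed to substitute without the same check. Finally, crystal violet stains DNA and other matrix material, so conclusions about cell numbers need an independent measurement.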